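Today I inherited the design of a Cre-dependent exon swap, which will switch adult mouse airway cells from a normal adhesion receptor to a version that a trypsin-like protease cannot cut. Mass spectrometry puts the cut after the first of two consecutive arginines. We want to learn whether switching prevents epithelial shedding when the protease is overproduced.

Above all, my replacement exon should differ at one residue, with glutamine in place of the arginine that the enzyme cuts after. Taking out the second as a precaution might barely improve resistance and effectively give me a conditional knockout. It stays unless airway tissue shows considerable remaining cleavage.

Correct expression, targeting and dimer formation cannot certify function, and the precedent is only one protein. I will compare survival, histology and permeability in otherwise healthy switched homozygotes, unswitched controls and matched deletions of receptor and protease. Mimicking receptor loss makes the exon unusable, whereas mimicking protease loss suggests that cleavage is normally required.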